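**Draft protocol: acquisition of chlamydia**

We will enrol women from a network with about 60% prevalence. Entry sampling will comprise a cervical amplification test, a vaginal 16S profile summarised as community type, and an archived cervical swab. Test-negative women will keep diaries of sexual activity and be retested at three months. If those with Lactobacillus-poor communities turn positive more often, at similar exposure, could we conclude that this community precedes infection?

**Comments**

A claim about which came first depends on the starting state, and here that rests on one negative sample from a largely affected population. In such populations, overlooked cases form a noticeable part of the apparently unaffected. When they are detected later, they look like new events.

If clinical sensitivity is 90–95%, some 7–13% of the women entering follow-up will already be infected, probably because the swab caught too little or the infection lay elsewhere. If existing infection goes with Lactobacillus-poor communities, these women could produce your association without acquiring anything. As drafted, the conclusion wouldn't follow.

Entry libraries with chlamydial reads are therefore valuable. In a population like this, such reads can mostly mark infections that the diagnostic missed, and its superior detection limit is no ground for deleting them. Sequencing also misses many infections, so these additions will reduce the bias without eliminating it:

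1. Search each entry library for C. trachomatis variants before collapsing it to a community type.
2. Where a test-negative woman has reads, extract her archived swab separately and run replicate specific qPCR.
3. Run blanks and women negative by both methods alongside, to judge background positivity.
4. Count confirmed cases as infected at entry, remove them from the group at risk, and report the association with and without them.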